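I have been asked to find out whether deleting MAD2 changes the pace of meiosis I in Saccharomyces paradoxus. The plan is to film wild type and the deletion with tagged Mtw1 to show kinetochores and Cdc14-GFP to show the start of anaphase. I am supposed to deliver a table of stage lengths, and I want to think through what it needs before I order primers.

My table would assume that kinetochores split before Cdc14 leaves the nucleolus. In S. cerevisiae SK1, mad1Δ and mad2Δ cells often do these things the other way round, while wild type and mad3Δ do not. The two mutants are also slow from prophase exit to splitting, even though they reach Cdc14 release sooner overall. Whether S. paradoxus does the same is unsettled, so I'll start from the SK1 precautions and test them.

I need three times per cell: kinetochore reclustering, splitting and Cdc14 release. Reclustering to splitting gets its own column, because a total could bury a delay. Then I'll plot release time minus splitting time and look for negative values. A mad3Δ strain will show me what checkpoint loss alone does.

I also need another sign of anaphase. Bulk Rec8 loss works in SK1 mad2Δ, though it still needs checking in mad1Δ. I'll order primers for Rec8-GFP sister strains, and use that marker once I see, in each genotype, that loss follows splitting and coincides with kinetochores moving poleward.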